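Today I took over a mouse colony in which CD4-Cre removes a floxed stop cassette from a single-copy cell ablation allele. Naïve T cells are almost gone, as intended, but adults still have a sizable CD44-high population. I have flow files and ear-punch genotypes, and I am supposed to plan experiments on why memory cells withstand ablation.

Resistance assumes that these cells ever switched the allele on. Any thymocyte that kept its stop cassette would enter a nearly empty periphery, divide repeatedly and turn CD44-high. A starting fraction below 1% could account for everything I see. Ear punches only tell me what each mouse inherited, and virtual memory markers could appear on escapees too.

So my first experiment is to sort whatever naïve cells remain, plus the CD62L-positive and CD62L-negative CD44-high cells, separately for CD4 and CD8. I cannot predict the timing in this line, so I will sample young and old animals. PCR will distinguish the intact cassette from the recombined allele.

If I get both products, I will quantify the cassette by qPCR against an unaffected locus, calibrated to Cre-negative carriers. There is one copy per cell, so 2^(−ΔΔCt) directly estimates the unrecombined fraction.

A value near one would mean that targeted cells disappeared and escapees replaced them, with no evidence of resistant memory. I will plan resistance experiments only if recombined cells actually persist.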